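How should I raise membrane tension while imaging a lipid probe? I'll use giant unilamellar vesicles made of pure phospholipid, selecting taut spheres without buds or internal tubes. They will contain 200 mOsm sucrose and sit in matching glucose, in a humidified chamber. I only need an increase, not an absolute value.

Best answer: Evaporation is the usual concern, but your humidified chamber limits that.

The natural method is dilution, which means trusting an outside change to produce a mechanical one. That can fail when the object compensates. Stimulated HL-60 cells, for example, can keep their tether force at half osmolarity, with tension rising at a quarter. Reports differ, so people using cells should check their dose. The probable explanations are stored membrane and active volume control.

Your vesicles have neither. A taut sphere has no folds to spend, and pure lipid has no transporters, so incoming water must stretch the bilayer. Go ahead and add water gently, lowering the outside osmolarity by about 1% at a time and imaging after each addition. Keep the total to a few percent, since bilayers tolerate little stretch.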